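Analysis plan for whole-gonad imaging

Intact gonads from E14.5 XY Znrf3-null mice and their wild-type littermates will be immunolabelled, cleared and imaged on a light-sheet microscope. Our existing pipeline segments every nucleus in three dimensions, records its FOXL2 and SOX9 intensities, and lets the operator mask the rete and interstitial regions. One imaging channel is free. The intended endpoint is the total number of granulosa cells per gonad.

Assign the free channel to PAX8, and accept FOXL2-positive, SOX9-negative nuclei as granulosa candidates only when PAX8 is within negative-control background. Tabulate FOXL2/PAX8 nuclei separately. Mutant gonads accumulate feminised supporting-like cells that apparently extend past the rete, so both masks will leave some to inflate the total. A bright cutoff also fails, because those expressing most Foxl2 express least Pax8.

Label the totals provisional, since this classification is unvalidated and no known marker fully distinguishes the populations. Confirm composition by single-cell RNA sequencing of individual gonads alongside stage- and strain-matched XX and XY controls.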